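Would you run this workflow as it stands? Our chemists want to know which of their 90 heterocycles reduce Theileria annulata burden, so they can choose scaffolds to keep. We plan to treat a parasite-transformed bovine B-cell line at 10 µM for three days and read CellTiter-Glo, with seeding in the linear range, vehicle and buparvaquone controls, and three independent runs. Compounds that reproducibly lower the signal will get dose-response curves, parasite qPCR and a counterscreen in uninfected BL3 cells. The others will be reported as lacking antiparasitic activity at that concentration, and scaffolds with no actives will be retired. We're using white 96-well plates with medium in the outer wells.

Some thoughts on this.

The logic is familiar: these cells depend on Theileria for proliferation and survival, so killing the parasite should lower ATP, and buparvaquone should demonstrate that within three days. Linear seeding, filled outer wells and independent runs handle the ordinary plate problems. Host toxicity and luciferase inhibition could produce false hits, but the BL3 counterscreen and qPCR should sort those out.

The negatives get no such second look, so I need to ask whether parasite burden could fall while ATP stays normal. Each cell carries a schizont with many nuclei, and I see no reason that host growth must track their number proportionally. A compound could slow parasite nuclear division while the host keeps dividing, leaving smaller schizonts that still sustain the signals for transformation. Over the few doublings in three days, burden per cell could drop considerably with little change in luminescence. A slowly acting compound could likewise leave the host untouched until after the reading.

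Does buparvaquone exclude this? It shows that rapid, severe injury to the parasite reaches the host, but it cannot show that partial depletion does. Replication would simply reproduce the miss. That might be acceptable if the aim were only to find compounds that quickly stop infected cells growing. These chemists are asking about burden, however, and partial activity is just what an unoptimized scaffold might offer.

I think false negatives are a real risk, although I cannot say how many this library holds, so I would change the workflow. With only 90 compounds, I would run parasite qPCR normalized to a bovine gene on a parallel plate for all of them, keeping CellTiter-Glo as the companion measure of host health. Scaffolds should be retired only when that direct measurement also shows no reduction.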